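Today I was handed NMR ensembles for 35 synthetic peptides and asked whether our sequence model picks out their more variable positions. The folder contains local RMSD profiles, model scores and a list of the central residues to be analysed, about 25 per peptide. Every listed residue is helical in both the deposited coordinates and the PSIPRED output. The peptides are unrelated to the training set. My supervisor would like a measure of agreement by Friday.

Could the model score well just by finding loops? That happens when a profile mixes mobile coil with steadier helices and strands, and then I would require it to beat a coil > strand > helix ranking. Here, though, every scored residue is helical. That ranking would be constant, its correlation would be undefined, and recognizing structural class could earn nothing. I will calculate Spearman's correlation between score and RMSD for each peptide as usual, then send the median with a confidence interval from resampling peptides.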